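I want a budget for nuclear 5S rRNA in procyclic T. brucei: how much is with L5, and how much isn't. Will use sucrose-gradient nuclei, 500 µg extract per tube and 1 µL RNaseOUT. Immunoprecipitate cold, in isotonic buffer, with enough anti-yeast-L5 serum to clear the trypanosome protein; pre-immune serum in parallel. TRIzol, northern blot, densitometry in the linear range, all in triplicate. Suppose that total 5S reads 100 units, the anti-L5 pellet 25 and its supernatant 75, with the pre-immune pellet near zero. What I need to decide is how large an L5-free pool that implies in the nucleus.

My first check is the balance: 25 plus 75 recovers the full 100, and the pre-immune pellet is empty, so neither RNA loss nor background binding is distorting the split.

Could 5S have fallen off L5 during the incubation? That would inflate the supernatant without upsetting the sum. But for even half the RNA to have been bound originally, half the complexes would have to come apart and stay apart. L5 binds 5S tightly, and cold isotonic buffer favours keeping it there. Release during washing would also show up as missing RNA. I'd allow a small underestimate, but nothing of that size.

I also wonder whether an anti-yeast serum could miss trypanosome L5, especially when it is buried in pre-ribosomes. That would leave L5 in the supernatant, though, and the serum is being used at a level that clears the protein. Provided that clearance is judged on a denaturing blot, this explanation falls away.

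I'd budget about 25% of the extracted nuclear 5S rRNA as L5-associated and about 75% as L5-free, a pool roughly three times larger. That doesn't mean the RNA is naked, since it may be bound to other proteins, such as P34/P37.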